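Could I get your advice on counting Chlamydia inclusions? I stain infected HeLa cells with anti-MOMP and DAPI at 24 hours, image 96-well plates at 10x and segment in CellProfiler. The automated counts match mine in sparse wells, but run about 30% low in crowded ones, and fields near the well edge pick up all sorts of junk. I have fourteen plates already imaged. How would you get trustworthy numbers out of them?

You can probably rescue all fourteen plates by reanalysing them. The likeliest cause of the undercount is neighbouring inclusions merging, followed by an automatic threshold that rises in crowded fields and loses dim ones. Overlay the outlines on a few bad images: shared outlines mean merging, while missing outlines point to the threshold or size filter.

1. Hand count about 30 fields spanning plates, treatments and densities, blind to condition. Tune on half and save the rest for validation.

2. Apply illumination correction per plate and channel. Exclude edge fields by position, identically in every well, and flag blur and saturation with MeasureImageQuality. If that leaves too few fields, mask the rim instead.

3. In IdentifyPrimaryObjects, try declumping by shape, since MOMP staining can be ring-like. Fill holes and set the minimum distance between maxima manually, starting near one inclusion radius. Check whether merged clumps are being discarded as oversized.

4. If dim inclusions are missing, use a fixed threshold per plate, set from uninfected and positive controls. Remove remaining debris by size and shape.

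5. Plot automated against manual counts for the reserved fields. I'd accept agreement within about 10%, with no drift as density rises. Then freeze the pipeline and run everything.

Report inclusions per imaged area, or per nucleus for infectivity, pooling fields within each well. DAPI also stains inclusions, so mask them out before counting nuclei.

If crowded fields still fail, try Cellpose on the MOMP channel. For titres, you can simply use the dilutions within your validated range. Total MOMP-positive area is another fallback, though it mixes inclusion size with number. Avoid a blanket 30% correction, because the error depends on density and could distort your treatment effects.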